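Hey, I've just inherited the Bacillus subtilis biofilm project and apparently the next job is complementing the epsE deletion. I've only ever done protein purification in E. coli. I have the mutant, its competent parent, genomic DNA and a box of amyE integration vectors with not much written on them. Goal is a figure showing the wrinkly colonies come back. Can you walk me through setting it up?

I'd put epsE under the eps promoter and integrate it at amyE. The gene sits inside an operon, so you need to fetch that promoter from upstream of epsA.

- Identify the vectors by whole-plasmid sequencing. You want two amyE arms and a marker your mutant lacks. pDG1662 suits this, while pDR111 is better if you want IPTG control.
- Amplify about 500 bp upstream of epsA and join it to epsE with its ribosome binding site. Clone in E. coli on ampicillin and sequence.
- Linearise in the backbone. Grow the parent in MC competence medium for about four hours at 37°C, add 1 µg of DNA and plate two hours later. Select on 5 µg/ml chloramphenicol or 100 µg/ml spectinomycin, matching the marker between the arms.
- Patch onto starch agar, keeping a master plate, and flood with iodine after growth. Double crossovers give no halo.
- Transform the mutant with that strain's genomic DNA, or use SPP1 transduction if it transforms poorly. Check both loci by PCR, since donor DNA can repair the deletion.

For the figure, spot 2 µl each of parent, mutant, empty-vector mutant and three complemented clones on MSgg agar, and photograph after three days at 30°C. Dry the plates consistently, because moisture strongly affects wrinkling.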